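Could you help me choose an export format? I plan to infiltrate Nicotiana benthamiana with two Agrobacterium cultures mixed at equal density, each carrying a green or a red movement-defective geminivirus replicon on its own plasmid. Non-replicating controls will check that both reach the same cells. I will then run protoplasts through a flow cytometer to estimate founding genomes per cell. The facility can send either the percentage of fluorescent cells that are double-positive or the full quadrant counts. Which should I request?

When founders are drawn independently, double-positive cells become rarer both when founders are fewer and when one colour supplies most of them. A single percentage cannot separate these possibilities, so it gives only a lower bound on founder number.

Strong imbalance is known from a linked tomato yellow leaf curl virus construct in leaves, where assuming 50:50 can lose up to about half the estimate. Those replicons are nearly balanced on separate plasmids. Yours may be too, but matching culture densities does not measure founder shares.

Set gates on single-colour controls, and record green-only (G), red-only (R) and double-positive (B) events for each repeat. Calculate λg = ln(1 + B/R) and λr = ln(1 + B/G). Their sum is the mean founder number, λ, and λg/λ is the green share. This assumes Poisson founders and no spread, and its accuracy against a known number isn't established.

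Compare λ with 4 artanh(f), where f = B/(G + R + B). A gap beyond repeat-to-repeat error means that the equal-share value is too low. Request the quadrant counts and estimate number and share together.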